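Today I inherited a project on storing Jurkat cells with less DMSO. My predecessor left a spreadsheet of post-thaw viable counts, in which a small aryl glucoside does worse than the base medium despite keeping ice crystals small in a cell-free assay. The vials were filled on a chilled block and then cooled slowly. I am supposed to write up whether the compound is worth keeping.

Counts like these arise from a compound and its handling together, and these vials only had cold exposure. In red cells, β-PMP-Glc protects after 5–10 minutes at room temperature, yet harms when that step is chilled or skipped. Whether Jurkat cells behave similarly needs testing. Before rejecting our compound, I will compare post-thaw counts after 0, 5, 10 and 30 minutes on the bench or the block, each against identically treated base medium. I will also bracket the concentration, since simply lowering it can reverse a benefit.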